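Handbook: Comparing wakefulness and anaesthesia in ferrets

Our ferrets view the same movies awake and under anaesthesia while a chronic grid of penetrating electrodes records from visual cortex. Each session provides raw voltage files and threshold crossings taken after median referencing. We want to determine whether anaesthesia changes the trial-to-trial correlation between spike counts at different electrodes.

1. Detect spikes only after whitening across electrodes against spike-free background. Median referencing leaves shared voltage that can create joint crossings with normal shapes. If that background changes with anaesthesia, it can mimic a neural effect.
2. Prepare X by high-passing at 300 Hz (third-order Butterworth, both directions), removing dead channels and subtracting the median. This clears slow and array-wide signals.
3. From the covariance EΛEᵀ, compute W = E(Λ + εI)^(−1/2)Eᵀ. A small ε prevents unstable amplification.
4. Mask events exceeding 3σ in WX, and refit W on the unmasked X so that spikes do not shape it. Transform the complete recording.
5. Take troughs below −6σ of the whitened background, adjusting after viewing waveforms. To exclude artifacts and duplicates, reject those beyond 20σ and keep the deepest within 0.2 ms.
6. Validate in each state, since the method has only qualitative support from macaques. Coincidences within ±0.5 ms should approach the partner's rate times 1 ms. Compare correlations at matched rates, because lost spikes lower them too.

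Drift and multiunit pooling can still elevate correlations, and whitening may alter true submillisecond synchrony.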